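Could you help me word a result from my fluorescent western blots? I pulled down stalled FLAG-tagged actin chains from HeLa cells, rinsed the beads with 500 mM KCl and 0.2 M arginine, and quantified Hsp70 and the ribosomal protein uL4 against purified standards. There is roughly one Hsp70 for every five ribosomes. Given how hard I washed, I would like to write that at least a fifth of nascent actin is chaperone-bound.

Hold off on "at least", because possibly none of that Hsp70 is on actin. Your rinse can remove the 40S, apparently uncovering ribosomal sites for Hsp70, and a blot cannot distinguish these from the chain.

Probe for loss of a small-subunit protein and recovery of eIF6, which marks free 60S. Repeat with shorter and longer chains. Above all, get crosslinking mass spectrometry, searched against actin, co-purifying factors and every ribosomal protein. If Hsp70 stays level and links only to the ribosome while actin links elsewhere, report probable background. Length dependence plus actin links supports binding. Evidence for this mechanism is thin, and testing cellular engagement needs gentler isolation.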